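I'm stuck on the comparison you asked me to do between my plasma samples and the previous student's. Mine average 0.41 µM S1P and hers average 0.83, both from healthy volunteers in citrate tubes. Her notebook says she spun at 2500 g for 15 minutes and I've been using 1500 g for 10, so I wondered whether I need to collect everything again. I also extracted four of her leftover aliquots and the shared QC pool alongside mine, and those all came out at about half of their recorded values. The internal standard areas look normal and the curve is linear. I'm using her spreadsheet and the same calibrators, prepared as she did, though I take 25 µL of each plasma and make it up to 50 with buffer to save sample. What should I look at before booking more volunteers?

Check the dilution factor first, as it very probably explains the whole difference. You use 25 µL of plasma made up to 50, but your calibrators and spreadsheet follow her method. If that assumes 50 µL of neat plasma, every result will be half its true value. Doubling your 0.41 gives 0.82 µM, almost exactly her 0.83.

Her leftover aliquots and the QC pool support this. Neither went through your centrifugation, yet both halved, so the cause lies in the assay or calculation. The internal standard and curve would still look normal, because diluting the plasma changes neither the amount of internal standard added nor the calibrators.

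Confirm in her notebook what volume she extracted, then follow one QC result through the spreadsheet by hand, looking for a sample volume or dilution term. Check the instrument software too, so you don't apply it twice. If it's missing, add a visible dilution column, with 2 for your diluted plasma and 1 for anything run neat, and recalculate. You won't need to reinject.

For a direct test, extract the QC pool in triplicate at 50 µL neat and at 25 µL plus buffer. The neat extracts should match the recorded value, and the diluted ones should agree within about 15% after doubling. That also shows you can keep using the smaller volume. If the neat pool still reads half, suspect calibrators that are twice as concentrated as intended, and check them against a fresh stock. Degradation in the freezer is much less likely, since it wouldn't explain your new samples being low by the same factor.

The spin is unlikely to be responsible. Your gentler one could raise S1P by leaving more platelets or, if it clears them well, read slightly lower than a longer, harder spin, though that varies between labs and wouldn't halve the result. Don't collect everything again. Before pooling the two datasets, split blood from three or four of your next volunteers between the two settings and compare S1P and platelet counts to see whether it matters, and use her 2500 g for 15 minutes from then on.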